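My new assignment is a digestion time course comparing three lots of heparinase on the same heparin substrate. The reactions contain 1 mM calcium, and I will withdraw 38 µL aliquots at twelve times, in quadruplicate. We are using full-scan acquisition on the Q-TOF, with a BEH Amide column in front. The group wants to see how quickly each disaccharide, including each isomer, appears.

The natural first move is to drop each aliquot into a hot block and keep additives away from the Q-TOF. But changing the detector doesn't change what the column receives, which is 144 injections containing calcium. Without EDTA, BEH Amide separation is said to decay quickly, and I could mistake merging isomers for differences in kinetics.

For the column's sake, I'll preload the collection tubes with 2 µL of 50 mM EDTA. Each aliquot then reaches 2.5 mM, comfortably above its calcium, just as its digestion ends. None goes into the running reactions, where the enzyme uses calcium. Tubes go straight to 95 °C for 10 minutes, followed by centrifugation, filtration and an equal volume of acetonitrile.

Full scans will show any PEG-like polymer from polyethersulfone or polypropylene filter plates. I'll use 30 kDa regenerated cellulose and inspect a solvent rinse for a 44 Da ladder.

I'm relying on an unquantified observation from a different assay, so I'll intersperse pooled digest to watch resolution and test EDTA's effect on signal using our spare column.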